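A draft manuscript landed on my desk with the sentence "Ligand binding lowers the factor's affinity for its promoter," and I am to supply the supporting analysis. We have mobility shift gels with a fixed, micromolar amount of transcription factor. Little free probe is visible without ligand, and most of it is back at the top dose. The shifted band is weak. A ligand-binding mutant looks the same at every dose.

The most important thing is to establish which pool supplies the returning probe. I'll image whole gels, wells included, with equal probe in each reaction, and measure free probe F, discrete complex C, well signal W and smear S. Each gets divided by the total from the DNA-only lane. Then 1 − F − C − W − S tells me what is missing, which normalizing each lane to itself would hide.

If F climbs at the expense of C, release is plausible. If C is flat while W or the missing share shrinks, the ligand may be preventing precipitation. Treating everything outside the free band as bound would turn that into a false affinity loss. Our mutant only shows that the ligand has to bind, which both explanations predict.

Before trusting either reading, I need a specificity check. I'll titrate the factor against the promoter and an unrelated fragment of matching length. Losing both without distinct shifted bands would point to nonspecific aggregation.

Next I'll set up tubes of protein alone, protein plus DNA, and each of those plus ligand, with a matching mutant set. I'll look for haze and pellets. Since a clear tube can contain aggregates, I'll also read supernatant signal before and after a spin.

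Then I'll measure affinity by microscale thermophoresis on cleared samples, running complete, replicated curves without ligand, with saturating ligand and with a nonbinding analogue. If the spin takes out much material, I can't trust my concentrations and must reduce protein or alter salt or detergent.

The sentence stays only if Kd with ligand divided by Kd without shows a rise well beyond replicate uncertainty and the analogue's effect. Otherwise I'll rewrite it, allowing that cells might still respond through other sites or partner proteins. Evidence on how often precipitation misleads these assays is thin, so these checks must decide it for our protein.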